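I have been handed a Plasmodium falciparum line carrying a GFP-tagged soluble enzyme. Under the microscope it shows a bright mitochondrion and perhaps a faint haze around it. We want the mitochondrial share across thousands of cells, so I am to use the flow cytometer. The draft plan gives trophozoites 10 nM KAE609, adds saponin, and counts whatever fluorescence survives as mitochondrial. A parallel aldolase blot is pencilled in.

The cytometer will count trapped cytosolic GFP just as it counts mitochondrial GFP, so everything depends on emptying the cytosol. That 10 nM comes from growth inhibition, which does not measure release. Nor can aldolase reassure me, because another cytosolic enzyme can linger at 100 nM after aldolase has gone, yet clear at 1 µM.

I will give synchronized 30–34 h trophozoites vehicle, 100 nM or 1 µM for 2 h in normal-sodium medium. Then I will add saponin to 0.05% with the drug still present, wash twice in PBS and acquire promptly. My saponin lot must release aldolase only after drug treatment. If aldolase stays, I will check stage and lot first.

Retention is mean treated fluorescence divided by mean vehicle fluorescence, each minus untagged background. I will rely on 1 µM, adding doses if the value is still dropping.

The dose evidence covers only one enzyme's tagged isoforms, so I want a leaderless version to fall to background on this instrument. I will also confirm that a soluble matrix marker stays put.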